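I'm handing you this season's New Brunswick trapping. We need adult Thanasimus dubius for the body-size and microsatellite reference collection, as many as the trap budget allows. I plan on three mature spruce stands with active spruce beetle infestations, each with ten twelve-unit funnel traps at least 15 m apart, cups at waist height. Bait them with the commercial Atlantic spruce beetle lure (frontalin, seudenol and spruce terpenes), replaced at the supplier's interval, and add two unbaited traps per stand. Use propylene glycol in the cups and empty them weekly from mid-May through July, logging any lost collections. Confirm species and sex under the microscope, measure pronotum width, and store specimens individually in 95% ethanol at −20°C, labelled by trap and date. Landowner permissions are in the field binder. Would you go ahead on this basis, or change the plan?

Since we are after the predator, the first thing to check is whether a lure sold for its prey will bring it in. Thanasimus dubius uses bark beetle pheromones to find food, and frontalin is a strong attractant for it, particularly alongside host terpenes. I see no good reason to expect seudenol to cancel that response. Ips pheromones can also attract clerids, but adding them would increase cost and bycatch without a clear gain in stands where spruce beetle is the active prey.

Timing and retention also look sound. Mid-May through July should cover the main adult flight in New Brunswick, although a warm spring could cost us a few early individuals. Clerids can climb out of dry cups and damage other specimens, but the glycol prevents both. Rain dilution could degrade DNA, yet weekly collection followed by cold 95% ethanol should be ample for short microsatellite amplicons. Pronotum width is a rigid measurement that should change very little in either fluid.

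Related clerids, especially Thanasimus undatulus, may come to the same bait, and your microscope check deals with that. Traps 15 m apart may share some of their catch, which would matter more for comparing lures than for accumulating specimens. The six unbaited traps will probably catch few beetles, but they need no lures and provide a modest check on attraction. The collection will represent flying, lure-responsive adults from three stands, which is reasonable for a reference series with these labels. Baiting can also prompt attacks on neighbouring spruce, but these stands are already infested, the landowners have agreed, and normal trap placement keeps clear of healthy hosts.

I would go ahead as planned. I am fairly confident that the lure, season and preservation will give us plenty of specimens suitable for both measurement and genotyping. The main remaining risk is a modest catch because of weather or local predator abundance, and I would not expect changing the protocol to reduce that much.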